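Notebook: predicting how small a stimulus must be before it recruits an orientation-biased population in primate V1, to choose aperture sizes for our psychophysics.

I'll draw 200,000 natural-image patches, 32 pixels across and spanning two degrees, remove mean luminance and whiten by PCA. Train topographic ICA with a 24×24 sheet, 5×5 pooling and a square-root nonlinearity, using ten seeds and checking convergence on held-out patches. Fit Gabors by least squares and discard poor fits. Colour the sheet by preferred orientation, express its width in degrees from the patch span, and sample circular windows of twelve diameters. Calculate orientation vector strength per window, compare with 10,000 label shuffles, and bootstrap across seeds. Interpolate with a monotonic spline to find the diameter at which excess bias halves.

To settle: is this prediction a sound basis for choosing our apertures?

Several parts of this calculation are likely to behave well. Topographic ICA normally learns oriented filters from whitened natural images, and held-out patches and ten seeds should expose unstable training. Discarding poor Gabor fits could distort the sample, but shuffling the surviving labels preserves their overall orientation imbalance. The shuffles also account for the high vector strength that small samples produce by chance.

None of those checks examines the conversion of sheet width into degrees. The two degrees describe the image patch, whereas position on the sheet describes which filters are pooled together. Neighbouring units tend to share orientation, frequency and location, but nothing requires one crossing of the sheet to equal one crossing of the patch. A circle on the sheet is therefore not the population recruited by a circular stimulus.

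The consequence can be estimated. Assigning two degrees to 24 units makes the five-unit pooling neighbourhood roughly 0.4 degrees wide, and that neighbourhood largely sets the size of the orientation clusters. A 48-unit sheet with the same pooling would give roughly half the angular answer for the same visual span. Every seed could agree, and the spline could be smooth, while the halving diameter mainly reflected chosen model settings.

Selecting units by their fitted receptive fields in the image would repair the geometry, but would still not supply a primate scale. In V1, the visual extent of an orientation domain depends on column spacing and cortical magnification, which changes steeply with eccentricity. Receptive-field size and scatter also mean that even a tiny stimulus recruits an extended cortical region. The model is calibrated to none of these.

The prediction is very likely to mislead if used to set apertures. The one change is to derive them from an orientation map scaled in cortical millimetres, projecting each stimulus through primate magnification and receptive-field spread at the intended eccentricity. The resulting diameter will be rough, but will have a physical basis.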